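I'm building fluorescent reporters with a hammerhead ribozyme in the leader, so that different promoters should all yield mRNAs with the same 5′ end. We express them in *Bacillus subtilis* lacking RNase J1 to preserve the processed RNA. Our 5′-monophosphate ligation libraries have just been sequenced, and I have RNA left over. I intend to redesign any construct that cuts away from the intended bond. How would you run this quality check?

Your libraries capture only monophosphate ends, whereas a hammerhead leaves a 5′-hydroxyl. In this host, hydroxyl ends made by glmS and EndoA lose two nucleotides to an unidentified activity, which leaves them ligatable. If yours behave likewise, a perfect construct will show almost nothing at +1, the first nucleotide after the cut, and a peak at +3. Extending this to a hammerhead is an inference, so test it before redesigning anything.

1. Find the peaks. Score each position as its count divided by the 90% winsorized mean of the 50 nt downstream, omitting the closest two. Begin by requiring a score over 7.5 and more than 10 reads per million coding-sequence reads.
2. Keep nearby peaks separate for inspection. Repeated trimming can give signals at +5 or beyond from a single cut. Look at native glmS as an internal reference for the +3 pattern.
3. Use your leftover RNA for end-enriched sequencing with cDNA circularization. This is the most useful addition, because it detects the original end whatever its phosphorylation state. A kinase-treated ligation library should recover +1 too.
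4. Express the reporter in a strain missing the four known 3′ exonucleases and map the released leader's 3′ end. Remove its cyclic phosphate before ligating.
5. Line up the results. If the leader abuts the chemistry-independent 5′ end at the intended bond, and the monophosphate peak sits 2 nt further on, the evidence supports correct cleavage followed by trimming. Redesign if the abutting ends themselves lie elsewhere.
6. Run a catalytically inactive ribozyme. Both original and shifted ends should vanish after normalization to reporter RNA abundance.

Even accurate cleavage may leave your mRNAs with mixed 5′ ends. Your current libraries cannot tell you what fraction is trimmed, and you should map the ends again if you move to a wild-type host.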